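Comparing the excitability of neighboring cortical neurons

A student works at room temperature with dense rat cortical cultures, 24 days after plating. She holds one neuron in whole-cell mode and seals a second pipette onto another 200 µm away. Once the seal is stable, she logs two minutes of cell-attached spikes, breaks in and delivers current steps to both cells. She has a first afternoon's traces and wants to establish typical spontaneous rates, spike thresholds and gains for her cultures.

She should repeat the recordings with a 10-minute pause after the latest seal. Pipette outflow and membrane indentation open mechanosensitive channels, producing a calcium plateau of about 40 seconds that can spread hundreds of micrometers. Roughly a third of nearby neurons respond, although the share varies widely. A minute or two later, she should expect their thresholds to be about 2 mV lower and their evoked firing about a quarter higher. Recovery takes up to 5-10 minutes.

Bath solution in the pipette does not prevent this, and neither TTX nor synaptic blockers stop the spread. Input resistance and capacitance stay constant, so they cannot signal recovery. The proper sequence is as follows.

1. Let the first cell recover from its own seal, then measure its threshold and firing-versus-current curve before lowering the second pipette.
2. Approach with the least pressure that keeps the tip clean. Even zero pressure can leave a weak response.
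3. Record the first cell's voltage throughout. A depolarization lasting tens of seconds marks a likely responder, with or without spikes. Its delay is roughly distance divided by 50 µm/s, here 4 seconds.
4. Release pressure, seal and note the time. Any further approach, successful or not, restarts the clock.
5. Wait 10 minutes, and never less than 5, using the same delay in every condition. This interval must not serve as the spontaneous baseline.
6. Log spontaneous spikes, then deliver the steps.

To verify the delay, she should repeat the steps in pilot pairs about 2, 5 and 10 minutes after sealing, comparing each cell with its own baseline and analyzing responders separately. She should also count cell-attached spikes by minute, and choose a delay at which threshold and gain have returned and the rate is steady. Recovery times are only roughly known, and waiting for the sealed cell itself is a precaution inferred from its neighbors.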